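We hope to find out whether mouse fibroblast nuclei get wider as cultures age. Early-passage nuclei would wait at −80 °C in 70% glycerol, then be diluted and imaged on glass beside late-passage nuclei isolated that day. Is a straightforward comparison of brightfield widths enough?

Most people would put both samples in one buffer and start measuring. Yet HeLa nuclei frozen that way are about a quarter narrower than fresh ones soon after returning to their buffer. Fibroblasts may or may not follow suit, but if they do, storage would mimic growth with age. To find out, compare about 20 widths each from fresh, glycerol-only and glycerol-frozen portions of one isolation, at five minutes and one to two hours. For the ageing comparison itself, measure each passage fresh, with identical buffer and timing.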